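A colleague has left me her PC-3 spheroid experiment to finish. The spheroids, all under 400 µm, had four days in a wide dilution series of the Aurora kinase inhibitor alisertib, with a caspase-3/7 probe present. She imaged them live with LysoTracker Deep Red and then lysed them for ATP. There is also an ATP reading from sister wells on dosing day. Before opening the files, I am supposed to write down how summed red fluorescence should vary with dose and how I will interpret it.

My first thought is that arrested, stressed cells accumulate lysosomes, so the middle doses should be brightest. But that is reasoning about single cells. The sum depends mostly on the amount of living outer tissue, where this dye collects, and a spheroid that stopped growing has less than its control. I therefore predict a decline that follows ATP, probably starting before caspase appears.

If arrest and killing overlap, I should see one descending sigmoid. If they are far apart, I should see a modest drop followed by a larger one. I'll scale everything to vehicle and take each EC50 halfway between the top and bottom of its own step.

Next I'll overlay ATP, hoping for agreement within about twofold. That check matters because few drugs have been examined this way, and the dye can miss a shallow first phase.

Finally, I'll locate the dose where final ATP equals the dosing-day value. Below it I'll provisionally say cytostatic, expecting compact spheroids of normal brightness. Above it I'll say cytotoxic, provided they dim and turn caspase-positive.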